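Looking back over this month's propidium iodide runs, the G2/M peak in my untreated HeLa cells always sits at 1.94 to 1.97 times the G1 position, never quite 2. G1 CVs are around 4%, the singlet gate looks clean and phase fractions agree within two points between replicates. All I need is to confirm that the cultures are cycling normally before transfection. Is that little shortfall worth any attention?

No, a ratio of 1.94 to 1.97 is normal for propidium iodide. Dye binding depends slightly on chromatin compaction, and small detector offsets or nonlinearity also move the ratio, so values just under 2 are routine. With G1 CVs around 4%, clean singlets and replicates within two points, your assay is working well.

If you fit a cell cycle model, let the G2/G1 ratio float or set it to about 1.95, since forcing 2 can slightly distort the S and G2/M estimates.

For confirming normal cycling, these are more useful:

1. Phase fractions should resemble your usual values, typically around 45 to 65% G1, 20 to 35% S and 10 to 20% G2/M for HeLa, with little sub-G1 material.
2. Counts at routine passage should indicate a doubling roughly every day.

If those hold, go ahead and transfect, splitting the day before so that the cells are about 70 to 80% confluent.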